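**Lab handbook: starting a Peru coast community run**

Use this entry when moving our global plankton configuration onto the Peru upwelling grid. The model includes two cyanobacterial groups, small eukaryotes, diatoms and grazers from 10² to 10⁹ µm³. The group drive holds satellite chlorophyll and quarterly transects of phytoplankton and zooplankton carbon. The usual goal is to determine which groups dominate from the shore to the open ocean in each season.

Very different communities can produce nearly the same chlorophyll. When all grazers have an identical low-prey refuge, a convincing chlorophyll map can conceal a coast ruled by cyanobacteria, with diatoms last. Small cells already win at nutrient uptake, and equal protection probably compounds their advantage.

1. **Settle the refuge before other tuning.** Moving a common threshold or broadening prey preferences is unlikely to recover diatoms. Removing the refuge can leave one type dominant and chlorophyll several times too high.
2. **Total each grazer's food, F.** Weight every prey's biomass by size preference and add them, because the threshold applies to the whole diet.
3. **Assign T = a·V^0.27, starting at a = 0.012.** V is grazer volume in µm³, and T should span about 0.04 to 3 mmol C/m³. This step matters most, because it keeps small cells under grazing pressure while larger ones accumulate.
4. **Calculate X = max(F − T, 0).** This stops feeding below the threshold.
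5. **Set specific ingestion to gmax·X/(X + k)·(1 − exp(−ΛX)).** Use the grazer's maximum rate gmax, its half-saturation constant k and Λ = 1 m³/mmol C. The last factor starts feeding gently. Apportion the result among prey so that losses equal intake.
6. **Add a run with a = 0.025 and a shared-threshold control.** The higher coefficient favors larger plankton, although 0.012 lies closer to the few feeding measurements. Freeze everything else so that differences can be attributed to the refuge.
7. **Select a from the transects.** Compare group biomass with distance offshore, seasonal succession and the zooplankton-to-phytoplankton carbon ratio, since chlorophyll cannot identify the right community.
8. **Record the limitations.** The scaling rests on one untuned regional model and awaits experimental confirmation. The largest diatoms may still vanish, and fewer zooplankton types may survive. Its behavior with prey switching or other zooplankton mortality terms is unknown, so repeat the control if you change either.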